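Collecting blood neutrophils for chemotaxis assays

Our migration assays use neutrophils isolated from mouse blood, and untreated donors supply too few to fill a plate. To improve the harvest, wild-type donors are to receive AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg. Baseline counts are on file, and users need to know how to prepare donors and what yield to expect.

1. Inject AMD3100 first and CXCL1 20 minutes later. This spacing has been tolerated, whereas simultaneous dosing can rapidly kill even healthy wild-type donors.
2. Verify tolerance in a few donors, because the evidence is limited and findings differ between labs. Observe them continuously under agreed humane endpoints, and stop at any distress.
3. Budget for blood counts about 10 to 14 times baseline, before isolation losses. The effects roughly add, so the second agent will at best about double your harvest.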